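To find which enzyme best breaks down plant cell walls, researchers inject candidates into leaves and watch the tissue soften. Using one buffer for all seems only fair. But these enzymes prefer very different acidities, and a powerful one can appear almost inert in the wrong solution.

Neuroscientists face a related difficulty when comparing real and simulated cells that map an animal's position. Analyse only the most active moments, and the real cells show the cleaner geometric pattern. Choose moments at random, and simple simulations come out ahead. In both fields, an apparently neutral rule takes sides.

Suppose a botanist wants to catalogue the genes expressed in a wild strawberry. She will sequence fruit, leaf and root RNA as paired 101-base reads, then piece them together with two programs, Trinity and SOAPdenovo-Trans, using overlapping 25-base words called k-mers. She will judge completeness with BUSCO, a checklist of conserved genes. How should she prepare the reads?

She too has dissimilar competitors downstream of one decision, and the competitor it suits least will seem weaker than it is. Her programs are the enzymes, and her buffer is the severity with which doubtful bases are trimmed away. Analogy cannot say which program wants what, but experience can. The customary light trim gives Trinity slightly more genes, yet can cost SOAPdenovo-Trans about half its checklist score, probably because leftover errors or adapter sequences confuse it. She could dismiss a capable program.

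She should tailor the trimming to the assembler. After correcting errors with Rcorrector, she can trim lightly for Trinity. For SOAPdenovo-Trans, she should use Trimmomatic to clip adapters, cut where average quality over four bases drops below 15, and discard reads shorter than 30 bases, even if nearly a quarter are lost. Given such reads, it can match or beat Trinity with 21-base words or several word lengths, so she should compare those options on her own data.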